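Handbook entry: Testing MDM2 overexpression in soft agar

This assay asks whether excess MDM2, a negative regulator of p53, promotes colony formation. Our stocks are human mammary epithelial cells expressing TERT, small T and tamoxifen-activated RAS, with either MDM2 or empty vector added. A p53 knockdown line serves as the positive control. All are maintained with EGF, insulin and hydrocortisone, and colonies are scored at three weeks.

Plating in maintenance medium is customary, but its supplements can let vector controls form colonies despite functional p53, concealing any MDM2 effect.

1. Wash cells in unsupplemented medium to reduce carryover.
2. Prepare both agar layers and the overlay with RAS inducer but without EGF, insulin or hydrocortisone. Wait three days, which suppresses colonies from p53-intact cells.
3. Restore all three, continuing the inducer, so that colonies can expand.
4. Check vector and knockdown controls against continuously supplemented wells, because this timing comes from one system and may need adjusting.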